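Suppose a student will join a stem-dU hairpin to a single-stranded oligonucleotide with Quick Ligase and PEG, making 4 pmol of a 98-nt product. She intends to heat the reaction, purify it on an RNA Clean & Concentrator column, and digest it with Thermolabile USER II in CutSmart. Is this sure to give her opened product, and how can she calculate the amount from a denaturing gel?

Band intensity tracks intact molecules. With identically processed lanes, treated/untreated intensity is therefore the uncut share of ligated product, and cleavage equals 1 − (treated/untreated). Column loss cancels in this ratio, so opened yield equals input × recovery × cleavage.

Her procedure works, though incompletely: expect 4 × 0.90 × 0.85, or about 3 pmol. Direct digestion after heating and twofold dilution opens only about a tenth, for unknown reasons, although free adapter in fresh buffer cuts almost completely. She should keep both purification and CutSmart, and confirm cleavage on the ligated band.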